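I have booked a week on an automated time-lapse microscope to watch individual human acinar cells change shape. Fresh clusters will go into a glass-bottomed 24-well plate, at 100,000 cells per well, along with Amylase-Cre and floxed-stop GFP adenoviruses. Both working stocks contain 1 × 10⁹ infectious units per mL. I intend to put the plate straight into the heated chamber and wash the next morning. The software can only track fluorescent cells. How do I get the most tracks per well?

Start your booking a day later, and give the cells their night with the viruses in a refrigerator. A heated chamber acts like any incubator: acinar cells begin converting to a duct-like state, so the amylase promoter weakens before many have made Cre. At 4°C that conversion is held back while adenoviral delivery proceeds.

Rinse the clusters twice in PBS and suspend them in chilled Advanced RPMI with antibiotics and no serum. For a multiplicity of 100, each well's worth needs 100 × 100,000 ÷ 10⁹ mL, or 10 µL, of each stock. Leave them at 4°C overnight, since a brief chill may gain you nothing. Then wash, plate in medium with 5% fetal bovine serum and start recording at 37°C, feeding every second day.

The first frames will be dark, so collect brightfield images too and trace green cells backwards. Assess labelling around the fifth warm day. Experience with this approach is limited, so reserve some wells for warm-transduced cells from that donor and some for reporter alone.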